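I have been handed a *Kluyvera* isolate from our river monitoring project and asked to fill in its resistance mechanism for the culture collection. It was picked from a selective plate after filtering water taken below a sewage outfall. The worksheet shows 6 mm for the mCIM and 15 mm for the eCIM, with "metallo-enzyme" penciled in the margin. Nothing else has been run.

I can't enter that yet. With so many cells, a chromosomal class A enzyme might drain the disk, while EDTA might merely suppress the bacteria. The evidence, from SED-1 in *Citrobacter sedlakii*, is slim, so I'll check directly. I need carbapenem MICs, carbapenemase PCR and an mCIM comparing imipenem with imipenem-relebactam, beside serine and metallo-enzyme controls. Rescue by relebactam would favor a serine enzyme. Low MICs, negative PCR and even ceftazidime-avibactam susceptibility could still conceal IMP-27, so I won't cross out the penciled note without inhibitor results or sequencing.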